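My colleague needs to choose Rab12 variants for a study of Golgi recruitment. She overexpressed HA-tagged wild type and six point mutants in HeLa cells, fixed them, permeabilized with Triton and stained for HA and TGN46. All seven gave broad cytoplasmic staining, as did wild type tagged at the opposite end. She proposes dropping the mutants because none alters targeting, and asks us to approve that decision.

Even wild type shows no Golgi signal, so a targeting defect would go unseen. Crosslinked cytosolic Rab12 can mask that signal with either tag placement, and Triton afterward cannot release it.

Before dropping anything, treat unfixed cells with 40 µg/mL digitonin in acetate buffer on ice for five minutes. Wash out the cytosol, then fix and stain. Because this has not worked uniformly across laboratories, first verify against directly fixed cells that wild type emerges at an intact Golgi. Then compare the mutants, remembering that you are seeing only extraction-resistant protein.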